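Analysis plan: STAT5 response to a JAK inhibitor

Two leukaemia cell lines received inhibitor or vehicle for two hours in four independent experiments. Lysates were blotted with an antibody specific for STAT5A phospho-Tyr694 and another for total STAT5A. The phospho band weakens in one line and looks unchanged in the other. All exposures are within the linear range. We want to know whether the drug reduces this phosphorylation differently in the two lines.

An unchanged band can hide a response when an antibody pools the singly and doubly phosphorylated forms of neighbouring sites. This antibody reads one site, Tyr694, so losing that phosphate removes the signal and ordinary densitometry is appropriate.

We will subtract background, divide phospho by total STAT5A, and calculate inhibitor/vehicle ratios within each experiment. We will compare log ratios between lines, paired by experiment, and report the difference with its confidence interval. A ratio tightly centred on one will indicate little effect on Tyr694 at this dose and time.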